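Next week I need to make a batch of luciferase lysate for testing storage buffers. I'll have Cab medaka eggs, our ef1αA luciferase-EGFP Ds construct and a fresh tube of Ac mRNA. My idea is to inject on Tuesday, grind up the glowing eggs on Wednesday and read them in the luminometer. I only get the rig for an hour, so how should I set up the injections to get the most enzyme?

Above all, I need to aim the needle at the yolk. My hands will go for the cytoplasm, as everyone's do with medaka, but that is the site for a strong signal in the embryo's cells, and I'm grinding up everything. With this construct and Ac mRNA, the yolk gives around 3.5-fold more activity for the same amount of total protein. I'll lose about three eggs in ten instead of two, which I can afford. I mustn't swap in a β-actin plasmid, though, as it gets no such boost.

So I'll mix the plasmid to 10 ng/µL and the mRNA to 100 ng/µL, deliver 2–4 nL at the one-cell stage, leave the dishes at 28°C and lyse the fluorescent eggs intact on Wednesday.

For my first few clutches, I'll give some siblings an equal volume in the cytoplasm and leave others uninjected. Counting green eggs won't help, since most survivors will be green either way. I'll subtract background from total activity and divide by the eggs I injected, dead ones included. If the yolk comes out ahead, it gets the whole hour from then on.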